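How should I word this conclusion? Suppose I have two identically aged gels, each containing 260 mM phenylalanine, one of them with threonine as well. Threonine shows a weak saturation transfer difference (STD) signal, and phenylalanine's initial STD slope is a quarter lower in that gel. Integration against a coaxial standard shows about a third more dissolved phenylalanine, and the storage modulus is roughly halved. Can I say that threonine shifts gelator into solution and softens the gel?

Yes, you can say that.

Trouble arises when someone infers displacement from a falling gelator STD alone, particularly against a reference gel that contains more gelator. Amino acid additives lower phenylalanine's STD in gels that end up firmer, weaker or no different, and an additive with its own STD signal may be part of the network. The drop by itself cannot distinguish those outcomes.

Both of your gels contain 260 mM phenylalanine, however, so you are already comparing like with like. A slope that is a quarter lower lies well outside the roughly 10% you would treat as agreement. Your integrals show directly that more of the same total is dissolved, which leaves less in the network. Your claim about softness comes from rheology, which is the measurement that settles it. Neither conclusion depends on knowing why STD falls.

Give the STD slopes, dissolved concentrations and moduli together, and write: "At equal total phenylalanine, threonine increases the dissolved fraction of gelator and softens the gel."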